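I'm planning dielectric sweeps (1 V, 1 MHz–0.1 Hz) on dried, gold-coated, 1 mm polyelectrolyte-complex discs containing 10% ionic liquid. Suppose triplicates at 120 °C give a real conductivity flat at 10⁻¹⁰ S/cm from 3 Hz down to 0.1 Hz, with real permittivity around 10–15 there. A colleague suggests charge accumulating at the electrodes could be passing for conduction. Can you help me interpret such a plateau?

Gold blocks ions, so charge will accumulate at the electrodes at sufficiently low frequency. The question is whether that matters by 0.1 Hz. The disc can be treated as a bulk resistance and capacitance in parallel, placed in series with the interfacial capacitance.

For each square centimetre of a 1 mm disc, 10⁻¹⁰ S/cm corresponds to 1 GΩ, and a permittivity of 12 to about 11 pF. Conduction overtakes the bulk capacitive current below about 15 Hz, which fits a plateau established by 3 Hz. An interfacial capacitance of roughly 1–10 µF has an impedance of only about 0.2–2 MΩ at 0.1 Hz, around a thousandth of the bulk resistance. Blocking would dominate only near 10⁻⁴ Hz or below. The interfacial capacitance would have to be hundreds of times smaller, at least, to bend the conductivity curve appreciably in the measured range.

The data provide a separate check. Substantial electrode polarization makes the real conductivity fall as frequency decreases and drives the apparent permittivity far above its bulk value. Here the conductivity stays flat and the permittivity stays at 10–15, while the loss permittivity climbs from about 60 at 3 Hz to 1,800 at 0.1 Hz. The same observation excludes a slow dipolar relaxation as a plausible source, since so much loss over this range would bring a large rise in real permittivity.

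The plateau is therefore best read as the bulk DC conductivity of the discs, about 10⁻¹⁰ S/cm at 120 °C, presumably carried mainly by the ionic liquid's ions. Electrode charging is not producing it, and would first appear as an upturn in permittivity around or below the bottom of the sweep. The plateau value can be reported without an electrode correction.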